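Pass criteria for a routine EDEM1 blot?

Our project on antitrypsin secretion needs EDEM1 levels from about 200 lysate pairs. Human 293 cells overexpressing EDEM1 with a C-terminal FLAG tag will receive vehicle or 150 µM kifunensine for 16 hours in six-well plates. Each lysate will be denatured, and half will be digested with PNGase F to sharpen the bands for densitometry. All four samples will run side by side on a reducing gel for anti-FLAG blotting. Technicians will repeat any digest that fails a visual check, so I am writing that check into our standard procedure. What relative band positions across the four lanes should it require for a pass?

The check must respond to failed digestion while tolerating real effects of treatment. EDEM1 carries several N-glycans, each contributing roughly 2 kDa, so their removal should give a clear downward shift. Kifunensine preserves mannose residues that would otherwise be trimmed, so the undigested treated band may run slightly above vehicle. That small difference says nothing about the digest.

The tempting rule is that both digested lanes must align. PNGase F removes trimmed and untrimmed high-mannose chains alike, and denaturation gives it access, so unequal susceptibility is no concern. Alignment, however, also requires that the proteins be identical apart from their N-glycans.

The two halves of one lysate meet that condition, having shared everything until the split. Vehicle and treated lysates have instead spent 16 hours under different conditions of ER degradation. Kifunensine can prolong glycoprotein residence, potentially changing processing or modifications that PNGase F leaves intact, such as O-linked sugars. EDEM1 also undergoes incomplete signal peptide cleavage, and a C-terminal FLAG detects both forms. A doublet or a small offset between treatments could therefore survive complete digestion. Such an offset is unproven here, but repeating the digest would never remove it.

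Alignment could also give a false pass, since two digests sharing weak enzyme could stall together. Comparing each with its own undigested half is more informative. With several glycans to remove, incomplete digestion usually leaves signal at the starting position or a ladder beneath it. Unequal abundance may broaden a band, but should not conceal the shift at exposures suitable for densitometry.

Pass each digest when its band or doublet runs clearly below its own undigested half, with no residual starting band or intermediate ladder. Require no particular alignment or order between vehicle and kifunensine lanes, even after digestion, because a real treatment difference risks triggering futile repeats. Confidence in this as a routine visual check is fairly high.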